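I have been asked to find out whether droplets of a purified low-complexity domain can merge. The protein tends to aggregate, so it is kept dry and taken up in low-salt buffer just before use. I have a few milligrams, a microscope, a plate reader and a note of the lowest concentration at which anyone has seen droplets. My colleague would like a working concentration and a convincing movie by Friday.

My instinct is to use plenty, since the equilibrium amount of dense phase rises with the excess over saturation. But that tells me nothing about whether droplets merge. A sticky domain dissolved at high concentration can stall as tiny particles before I reach the microscope. Turbidity depends on both size and number, so such a sample could read low while being far above saturation.

I will therefore begin at the lowest concentration known to give droplets and go up in twofold steps, expecting any fusion window to be narrow and near the low end. I need to match the final pH, since more powder brings more purification acid. At one fixed age, I will measure diameters and count the fraction of contacts that merge. Those two measures will decide.

If a concentrated tube looks clear or stuck, I will halve its concentration with the same buffer and watch for several minutes. Larger droplets or extra cloudiness would suggest I had overshot. Evidence for this behavior is thin, so my series must show whether this protein shares it.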